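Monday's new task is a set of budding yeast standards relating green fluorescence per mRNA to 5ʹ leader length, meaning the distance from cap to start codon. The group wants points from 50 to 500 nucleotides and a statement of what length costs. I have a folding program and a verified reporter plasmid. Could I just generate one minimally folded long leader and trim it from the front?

Trimming would give me a curve, but how much would be length? That design costs about eightfold across this range in budding yeast, versus about twofold with known repressive cytosine-rich motifs removed and the cap end held constant. Those figures come from a single reporter and strain background, so I'll measure my own.

I'll exclude the motifs and upstream start codons, lock the first 50 nucleotides and start codon context, and add sequence between them. My statement about length waits until an independent, motif-free 500-nucleotide leader with the same ends gives matching fluorescence per mRNA. Both designs go into today's order.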